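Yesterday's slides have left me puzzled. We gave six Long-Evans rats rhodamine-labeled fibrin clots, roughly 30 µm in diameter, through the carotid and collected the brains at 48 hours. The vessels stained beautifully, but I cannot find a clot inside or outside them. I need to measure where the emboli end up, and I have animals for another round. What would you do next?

Most people would inject more clots and repeat the 48-hour collection. That may produce more blank slides, because rats can clear small clots from vessels and parenchyma within a day. Persistence for days in mice is a poor guide.

Collect earlier instead. Try immediately after injection and at 1, 3, 6 and 24 hours, since little is known about timing across preparations. The immediate brains will test arrival and whether your dye survives processing.

Add a small, known dose of green polystyrene beads, and reject animals containing few or none. Count both colors in the same sections, then divide each clot-to-bead ratio by the immediate ratio. This estimates the share remaining, though fragmentation can raise it.

Run the main experiment while clots are still numerous, using intravenous lectin and laminin staining to place them in the lumen, wall or tissue beyond. For movement over several days, follow beads.

For your existing slides, report the tissue searched and leave location proportions undefined. They cannot separate clearance from failed delivery or lost label.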